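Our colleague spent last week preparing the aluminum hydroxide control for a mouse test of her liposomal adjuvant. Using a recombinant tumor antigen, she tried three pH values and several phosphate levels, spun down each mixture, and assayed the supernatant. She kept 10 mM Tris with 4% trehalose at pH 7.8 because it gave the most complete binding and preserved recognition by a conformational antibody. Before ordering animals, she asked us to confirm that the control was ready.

Her screen never tested salt separately, and the winner has very little. Alum prepared this way can hold nearly all the antigen yet raise weak responses, which would flatter her liposomes. She should add a matching formulation with NaCl at 140 mM after mixing, then repeat the binding and epitope checks. Adsorption of 70–80% is acceptable. Because support for the salt effect is narrow, she should test both versions at three antigen doses with equal aluminum and let antibody responses decide. If she can afford only one, she should keep the salted version.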